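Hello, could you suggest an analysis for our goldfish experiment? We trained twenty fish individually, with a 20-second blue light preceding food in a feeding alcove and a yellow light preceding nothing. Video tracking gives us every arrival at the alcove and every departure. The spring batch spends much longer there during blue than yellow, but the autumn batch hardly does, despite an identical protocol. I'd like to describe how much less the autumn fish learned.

First check whether the autumn fish show their learning through quicker or more frequent visits, which dwell time can miss. Extract entries, percentage time and 20 seconds minus arrival latency for every trial, giving zeros when the alcove stays empty. Within each fish, z-score these across both colors and all sessions together, then fit that fish's own first principal component, signed toward approach. Test batch × color on this score and all three raw measures, reporting everything. The method rests on limited rodent evidence, so compare each fish's scores with its raw curves. Batch differences may remain.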